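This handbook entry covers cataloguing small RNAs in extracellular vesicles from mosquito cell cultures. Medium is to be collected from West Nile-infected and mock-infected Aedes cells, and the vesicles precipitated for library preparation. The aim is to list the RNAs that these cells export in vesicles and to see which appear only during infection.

Untreated medium can contribute viral RNA that looks like exported cargo. In human A549 medium, heat leaves traces of one West Nile strain's RNA, whereas heat with RNase makes it undetectable by endpoint RT-PCR. Mosquito cultures need their own check.

1. Clarify one infected harvest at 5,000 × g for 1 hour at 4°C to remove debris.
2. Split it and add RNase A to both halves at 1 U/mL, so that only temperature will differ.
3. Hold one half at 56°C and the other at 37°C for 30 minutes. Contain both, since the cooler half stays infectious and the heated half needs plaque assay confirmation.
4. Spin both at 3,000 × g for 15 minutes at 4°C, and precipitate the supernatants with ExoQuick-TC.
5. Add spike-in RNA at lysis for normalisation. Measure viral RNA and three mosquito vesicle RNAs by RT-qPCR, because treatment could cost cargo.
6. If viral RNA survives heating, or host RNAs fall steeply or unevenly, try gradient or antibody separation. If only the unheated half has detectable viral RNA and host levels match, treat all samples, including mocks, and catalogue those that test negative.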